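In 1% Empigen, a detergent that removes loosely associated proteins from RNA, the exon junction complex stays put. Its subunits lock around the strand, so pulling on even an indirectly bound member recovers spliced RNA. Chemical or ultraviolet crosslinking is unnecessary.

Nematodes offer another example. Brief scalding removes most of their gut fluorescence, by an unknown mechanism, but generally spares membrane-anchored fluorescent reporters, which can be imaged directly. The mechanisms need not be alike: in both, the thing measured is hardier than its surroundings.

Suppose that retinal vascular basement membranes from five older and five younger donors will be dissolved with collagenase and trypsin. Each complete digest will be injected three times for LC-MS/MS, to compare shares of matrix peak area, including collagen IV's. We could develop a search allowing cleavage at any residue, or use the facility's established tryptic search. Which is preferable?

The more elaborate option compensates for an expected loss, and such compensation is often needless when a robust part of the target still registers. Here collagenase is the harsh treatment, and the unrestricted search is the counterpart of crosslinking. The robust part is probably collagen IV's NC1 domain. Although helical fragments do escape a tryptic search, assuming that the whole protein follows them underestimates its signal, and commits us to a slower search with many more candidate matches.

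Choose the tryptic search. Collagen IV remains a leading component of the whole digest, at roughly 13–21% of matrix peak area, even if its sequence coverage is low. Confirm that no membrane remains undissolved, divide the summed chain areas by total matrix area, and check for an α1:α2 ratio near 2:1.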